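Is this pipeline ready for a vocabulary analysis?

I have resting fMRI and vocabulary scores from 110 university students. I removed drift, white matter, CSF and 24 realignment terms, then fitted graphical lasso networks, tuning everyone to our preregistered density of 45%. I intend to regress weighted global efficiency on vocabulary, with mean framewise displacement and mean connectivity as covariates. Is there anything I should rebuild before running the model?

Run the model as planned. Graphical lasso metrics tend to track head motion in sparse networks, around 5–25% density. There you would regress the global signal out of every regional series before fitting, since merely including it as another variable leaves that dependence untouched.

Your networks are at 45%, where little motion sensitivity is expected, so rebuilding offers little, and global regression can introduce distortions of its own. Keep your covariates. The density boundary rests on limited evidence, so report the usual correlation between efficiency and displacement alongside your result.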